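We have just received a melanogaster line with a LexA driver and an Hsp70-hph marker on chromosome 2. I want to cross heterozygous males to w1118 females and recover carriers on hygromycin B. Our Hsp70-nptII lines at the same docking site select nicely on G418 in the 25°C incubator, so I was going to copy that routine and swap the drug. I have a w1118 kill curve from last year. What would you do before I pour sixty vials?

Survival on drug food depends on whether the cassette makes enough of that particular resistance protein, and the leak from Hsp70 at 25°C can be enough for nptII yet too little for hph at the very same site. Your kill curve says nothing about carriers. They could die at its killing dose, and backing off would risk w1118 escapers. Plan to heat shock, and run this calibration first.

Dry the food overnight at 8 mL per vial. Pierce it about 20 times to three-quarters of its depth, pipette on 160 µL of aqueous drug at 50 times the desired concentration, and leave it for 48 hours. Bracket last year's killing dose and include vehicle alone.

For each concentration, set up your cross and w1118 alone, each with four vials to be heated and four to stay unheated. Put in three pairs on day 0 at 25°C.

Twenty-four hours later, give the heated group 30 minutes in a 37°C water bath. Leave the top quarter of each vial above water to help the parents survive, and return the vials to the incubator afterwards. Do this again on days 3, 5 and 7, then clear the parents from all vials. Collect and count offspring until day 21.

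Express each count as a fraction of the vehicle count from the same cross and heat treatment. Use the lowest concentration at which w1118 gives no adults and your cross stays near one half. PCR should find only carriers. If you get much less than half, suspect insufficient induction or too much drug.

The hph requirement is known from a single cassette and site, so let your unheated vials show how much it matters here. If heat would confound the later work, an nptII version of the driver is the better choice. Rear any flies for behaviour without drug or shocks.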